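An average over two hidden groups moves whenever their shares move, even if neither group changes.

I've been reading about this in ancient dental plaque. Reads from an uncatalogued species get assigned to its relative, a gum bacterium. The uncatalogued one lacks some virulence genes and is better represented in older material, so the pooled record suggests that those genes arrived recently. The fix is to identify the species first and follow each separately.

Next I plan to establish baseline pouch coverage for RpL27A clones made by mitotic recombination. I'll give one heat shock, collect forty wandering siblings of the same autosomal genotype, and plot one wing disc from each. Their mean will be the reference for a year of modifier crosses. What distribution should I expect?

I too am putting one label on a mixture, and then comparing it with later samples whose proportions are free to differ. Males and females correspond to the two species, and my successive crosses to the samples of different ages.

The plaque can't tell me which group will be lower. That is a known peculiarity of Minute cells, still unexplained: they cover much less of the pouch in males, sometimes with hardly any overlap. I should expect a broad spread, quite possibly two clusters with males below. Against that mean, a female-rich cross would pass as a suppressor.

Fortunately, I can sort my groups by eye. I'll sex larvae before dissection and plot each sex separately. Because batches vary too, every modifier will get same-sex controls in its own heat shock. I'll score border apoptosis as a separate readout, expecting no detectable sex difference, and won't describe the low cluster as stronger competition.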